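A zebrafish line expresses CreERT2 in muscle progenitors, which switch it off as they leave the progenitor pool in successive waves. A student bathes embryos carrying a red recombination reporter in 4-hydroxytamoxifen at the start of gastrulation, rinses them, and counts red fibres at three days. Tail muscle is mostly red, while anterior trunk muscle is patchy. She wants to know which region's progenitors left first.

**Does heavier labelling make the tail earlier?**

No. Activity can outlast rinsing, and a later wave expressing more Cre may recombine more completely. Check this line by staining successive stages together for CreERT2.

**Would treating before the driver switches on isolate the first wave?**

It may not. If expression starts weakly, fading drug meets little Cre, giving sparse label without guaranteeing that later cells escape.

**What would establish the order?**

Treat sibling batches progressively later and calculate red fibres divided by total fibres in each region. Whichever region loses label first came from the earliest wave.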